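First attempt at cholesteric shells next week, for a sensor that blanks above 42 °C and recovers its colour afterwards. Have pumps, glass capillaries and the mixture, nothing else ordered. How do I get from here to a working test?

First check between slides that your mixture clears near 42 °C and regains its colour. Order at least 98% hydrolysed PVA, since the usual 87 to 89% grade can let shells burst on cooling from the clear state. Add syringes, tubing, needles, epoxy, hydrophobic silane and flat observation capillaries. Borrow a puller, microscope and hot stage.

Build a coaxial device with a silanised injection tip around 60 µm and a hydrophilic collector around 200 µm. With filtered 5% PVA (dissolved at 90 to 95 °C) inside and outside, start near 0.3, 0.3 and 3 mL/h (inner, middle, outer), staying below clearing. Rest the shells for a few days, sealed, then cycle fifty between 35 and 45 °C against black, counting survivors and timing colour recovery.

Survival over repeated cycles is uncertain, and colour may return patchy because the helices realign very slowly, so also stir some plain droplets into PVA and dry a film. It blanks too, and is your sturdier fallback.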